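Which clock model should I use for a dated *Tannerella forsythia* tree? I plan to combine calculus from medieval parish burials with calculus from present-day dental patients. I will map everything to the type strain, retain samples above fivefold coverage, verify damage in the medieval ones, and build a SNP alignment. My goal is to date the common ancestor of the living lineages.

Either a strict or a relaxed clock could mislead you if the alignment contains two species. *Candidatus* Tannerella abscondita occurs in human calculus across continents and maps to your reference, so it can pass your filters. Your deepest split could then be a species boundary, and mixed samples could yield composite genotypes.

Assemble the samples and cluster the genomes with references from the whole genus at 95% average nucleotide identity. Confirm that clusters match clades and do not follow completeness or contamination.

Then map each sample, medieval or modern, both to *T. forsythia* alone and to an index that adds *Ca.* T. abscondita and the *T. serpentiformis* group. Do this even where you assembled *T. forsythia*, since a second species may be present.

If a substantial share moves and non-damage mismatches drop, map competitively to all species clusters, including oral metagenome-assembled genomes. How much misassignment survives this is uncertain, so flag mixtures and see whether omitting them changes the tree.

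Build one alignment per species, and fit your clock to the *T. forsythia* alignment alone.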